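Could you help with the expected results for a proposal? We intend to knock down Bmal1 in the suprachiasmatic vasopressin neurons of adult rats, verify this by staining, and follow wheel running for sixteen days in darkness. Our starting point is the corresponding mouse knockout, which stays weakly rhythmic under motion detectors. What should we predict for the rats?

Reply: Besides changing species, you're changing the behaviour by which a compromised clock is judged. Strong rhythms tend to give similar answers across assays, but the survival of a weak one can depend on what you record and for how long.

Your mouse precedent is itself an example. The rhythm usually persists under motion detectors, yet on wheels most animals can become arrhythmic after 10–20 days of darkness. If rats behave similarly, a prediction of sustained running rhythms would be too hopeful, and sixteen days might end before you could tell.

For rats this is only a suspicion, since even the mouse effect is unexplained and reports conflict. I'd write that running may be rhythmic initially and then deteriorate, without promising that wheels will sharpen it. To find out, budget for four dark weeks with temperature telemetry, ideally including rats without wheels. Compare equal early and late periodogram windows, including the final week, in every knockdown and control animal. Loss in running alone would suggest an output defect. Loss across readouts only in wheel cages would implicate wheel access, and loss in both housing groups would implicate time in darkness.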